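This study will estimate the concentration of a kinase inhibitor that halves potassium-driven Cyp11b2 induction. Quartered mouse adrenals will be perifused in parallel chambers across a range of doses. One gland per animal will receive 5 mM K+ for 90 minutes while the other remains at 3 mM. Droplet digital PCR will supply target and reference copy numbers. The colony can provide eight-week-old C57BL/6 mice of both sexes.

**Eligible animals.** The primary analysis will use females only. Their fragments should roughly double the transcript, whereas male fragments are expected to show no detectable rise. Balancing the sexes and pooling them would shrink the curve's range by about half. Digital counting cannot recover an induction that the tissue never made.

**Preparation.** All animals will receive chow containing less than 0.02% potassium overnight. We retain this step to match the established procedure, although its separate contribution is unknown.

**Outcome.** For each gland, R will be Cyp11b2 copies divided by reference copies. Each animal will contribute y = log2(R at 5 mM / R at 3 mM).

**Acceptance and fitting.** Dosing will begin once a vehicle pilot gives a mean y near 1. A 10 nM tacrolimus group should give a mean near 0. We will fit y against log concentration and report the dose at which the increase above baseline, 2^y − 1, falls to half its vehicle value.

**Scope.** Because male unresponsiveness rests on sparse evidence, any exploratory males will run beside female positive controls and be reported separately.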